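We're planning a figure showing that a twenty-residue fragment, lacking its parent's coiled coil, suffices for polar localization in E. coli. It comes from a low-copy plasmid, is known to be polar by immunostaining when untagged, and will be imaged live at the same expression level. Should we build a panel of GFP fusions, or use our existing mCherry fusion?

Combining a deletion with a bulky label makes me pause, because the label's effects can conceal the deletion's. In worms, a tag that mildly weakens the protein LIN-28 hides the defects caused by removing the brakes on its production. With fragments like yours, mCherry can apparently supply the pairing of a missing coiled coil, which would normally call for comparing monomeric and dimerizing GFPs.

For that to produce a false claim, however, localization must depend on the tag. Your fragment gets to the pole with no fluorescent protein attached, at the same expression level, so its sufficiency is already established. Use the mCherry fusion with your ordinary controls, and show the immunostaining beside it.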